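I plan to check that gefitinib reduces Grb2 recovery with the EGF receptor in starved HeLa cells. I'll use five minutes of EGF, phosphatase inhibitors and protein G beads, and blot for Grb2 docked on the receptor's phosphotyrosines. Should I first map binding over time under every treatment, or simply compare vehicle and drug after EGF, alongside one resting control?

Best answer: With an inhibitor applied on top of a stimulus, ask which way the stimulus pushes the complex. A drug can leave extra complex by preventing a triggered breakup. This happens in KSR1-overexpressing fibroblasts, where EGF detaches calmodulin from KSR1 and the antagonist CGS9343B keeps it attached.

For that, the complex must exist at rest and be lost on stimulation. Yours depends on phosphotyrosines that EGF causes to appear. Gefitinib inhibits the kinase that makes those docking sites, so it prevents assembly, and the ordinary expectation of less binding applies.

Use your simpler design. Divide Grb2 by precipitated receptor, run three independent experiments, and interpret a fall toward the resting value as inhibited recruitment.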